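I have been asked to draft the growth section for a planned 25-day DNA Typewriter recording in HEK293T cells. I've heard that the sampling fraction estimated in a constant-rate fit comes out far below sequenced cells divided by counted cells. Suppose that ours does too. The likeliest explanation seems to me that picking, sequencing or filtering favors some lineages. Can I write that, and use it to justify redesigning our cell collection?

No, I can't state that as the cause. The pattern itself is real in this system. Holding the fraction at its counted value trims growth by roughly a sixth and accounts for only about a tenth of the cells. Freeing it restores the population, with a fraction around ten times smaller than the counted one.

Uneven sampling could produce that, but it is unproven. The fraction might instead be soaking up changes in growth during the culture. Time-varying rates remove most of the shortfall even with the fraction fixed, although they make early growth unrealistically fast, so they don't settle the matter either. A low fraction alone is no basis for changing our collection.

What I can do is protect the rate. I'll infer topology and times jointly in SciPhy with a 25-day origin, because re-dating a fixed UPGMA tree would more than double it. I'll estimate the fraction, compare exp(25r) with our count for net rate r, and check the doubling time ln(2)/r.

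I'll describe the fraction as an effective parameter, mention both explanations as possibilities and leave the collection protocol as it is.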